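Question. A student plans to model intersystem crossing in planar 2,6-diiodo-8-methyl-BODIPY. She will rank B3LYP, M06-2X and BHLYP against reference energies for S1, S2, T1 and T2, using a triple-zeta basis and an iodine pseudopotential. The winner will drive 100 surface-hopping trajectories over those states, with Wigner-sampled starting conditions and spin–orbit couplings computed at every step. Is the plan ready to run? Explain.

Model answer. Both the test and the simulation select states by energy alone. A state's influence, however, scales roughly as (coupling/gap)², so a remote, strongly coupled state can outweigh a close, weakly coupled one. If it also differs in character from the tested states, their accuracy does not vouch for it.

The four chosen states are expected to be ππ*, with mutual couplings of a few cm⁻¹. Couplings a hundred times larger lead to high iodine lone-pair (nπ*) states, which her dynamics would leave out. Simply adding states is not enough, because her ranking may favour B3LYP. It excels for bright singlets but sets these charge-transfer states more than 1 eV too low, so missing mixing would become excessive mixing.

The plan is therefore not ready: both benchmark and dynamics must reach the iodine states. She should obtain about ten ADC(2) roots of each spin, or enough to reveal both iodines' nπ* states and the lowest C–I σ* states. After matching by orbital character, she should eliminate functionals that seriously underestimate these, and rank the remainder on both manifolds. The trajectories should include the strongly coupled states, probably requiring about six excited singlets and ten triplets.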